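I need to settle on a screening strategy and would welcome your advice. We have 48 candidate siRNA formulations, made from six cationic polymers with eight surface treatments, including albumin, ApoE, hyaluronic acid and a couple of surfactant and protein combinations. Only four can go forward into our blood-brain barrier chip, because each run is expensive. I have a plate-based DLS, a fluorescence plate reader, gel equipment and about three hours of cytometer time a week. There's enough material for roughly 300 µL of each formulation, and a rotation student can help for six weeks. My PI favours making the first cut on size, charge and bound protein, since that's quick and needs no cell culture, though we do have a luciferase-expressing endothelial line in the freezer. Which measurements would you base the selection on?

I would select on luciferase knockdown and viability in your endothelial line, so thaw it now. Size, charge and bound protein predict delivery poorly, although your PI's quick screen is useful for removing failures. A polysorbate 80 precoat, for example, can increase ApoE binding yet abolish polyplex uptake while size and charge in buffer look normal, so ranking on bound protein could favour inactive formulations.

Use DLS and a gel, about 60 µL altogether, to reject formulations that aggregate or release siRNA in medium. Test the survivors in serum at two doses, perhaps 20 and 80 nM, in triplicate. This requires luciferase siRNA as the cargo; otherwise, measure your target by qPCR.

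Retest the best twelve against scrambled controls, reserving cytometry for their uptake if the siRNA is labelled. Advance three on knockdown and one with high uptake but little silencing, since particles that cross endothelium may not unload there.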